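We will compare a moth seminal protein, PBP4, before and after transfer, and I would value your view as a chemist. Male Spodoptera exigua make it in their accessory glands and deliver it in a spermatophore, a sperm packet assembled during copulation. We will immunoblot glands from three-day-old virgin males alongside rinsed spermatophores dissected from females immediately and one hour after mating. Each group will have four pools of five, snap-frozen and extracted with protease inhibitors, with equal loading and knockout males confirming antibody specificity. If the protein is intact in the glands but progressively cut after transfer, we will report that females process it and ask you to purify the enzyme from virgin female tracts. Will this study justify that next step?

Cutting that happens inside a female need not be done by a female enzyme, so I have to consider what else changes between the gland and the spermatophore.

Breakdown during extraction is one candidate, but snap-freezing and inhibitors should limit it, and an increase over an hour in identically handled spermatophores would point to real processing. Unrelated bands are covered reasonably well by the knockout males. Equal protein loading could mislead as the packet's composition changes, but dilution would only weaken the intact band and would not create smaller fragments.

The larger difference is that the gland holds one secretion, whereas the spermatophore combines material from several parts of the male tract. In moths, the ejaculatory duct contributes proteases, including those that activate sperm. PBP4 could remain intact in storage simply because it has not yet met such an enzyme, or because that enzyme is still inactive. Mixing at ejaculation would start the reaction, giving a little cleavage immediately after mating and more an hour later. That is exactly the pattern expected from a female protease. Rinsing removes surface material but leaves male enzymes inside, and the knockout says nothing about who supplies the activity. If the enzyme is male, fractionating virgin female tracts could yield nothing, or turn up a digestive protease that cuts PBP4 in a tube but never reaches it in life.

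My view is that this study would show cleavage after transfer but would not justify the purification. I am sure the source would remain unresolved, and I consider a male enzyme a serious possibility. I would first incubate gland extract alone, with male ejaculatory duct secretions, with virgin female tract extract, and with both, for an hour near spermatophore pH and without inhibitors. I would take on the purification from virgin females if their extract generates the same fragments seen after mating while the male-only mixture does not.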